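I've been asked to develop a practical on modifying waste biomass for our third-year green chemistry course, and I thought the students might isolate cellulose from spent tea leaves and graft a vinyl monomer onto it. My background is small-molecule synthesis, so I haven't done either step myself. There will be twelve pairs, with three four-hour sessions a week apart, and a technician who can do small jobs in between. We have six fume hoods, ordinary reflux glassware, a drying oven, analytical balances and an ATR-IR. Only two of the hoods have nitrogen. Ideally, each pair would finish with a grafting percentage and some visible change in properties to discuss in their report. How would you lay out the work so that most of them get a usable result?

I'd isolate the cellulose in week one, graft methyl methacrylate using ceric ammonium nitrate in week two, and characterise in week three. Cerium generates radicals on the cellulose itself, which limits homopolymer, and the product has a clear ester band. Run it once yourself, making enough spare pulp to rescue any pair.

For session one, supply tea already boiled out and dried. Each pair heats 10 g in 200 mL of 4% sodium hydroxide at 80 °C for an hour, filters through cloth, then bleaches for an hour in 3 to 5% hydrogen peroxide at pH 11 and 70 °C. Use large beakers because it foams. Expect roughly 1.5 to 3 g. Residual polyphenols consume initiator, so have the technician rebleach anything still brown. Refrigerate the washed pulp damp, which keeps it reactive, and dry a weighed portion for solids content. Dried pulp can graft poorly, probably because its pores close, so have the technician stir any dry spares in water for 24 hours before use.

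In session two, pairs disperse the equivalent of 0.5 g dry pulp in 50 mL of 0.1 M nitric acid. They purge for ten minutes at the nitrogen hoods, add 0.15 g of initiator and 2 mL of inhibitor-free monomer, and move to their own hood under a nitrogen balloon, two pairs per hood. After two hours at 40 °C, they filter and wash. The technician then soaks the products in two or three changes of acetone over two days to remove homopolymer, and dries them at 60 °C.

In session three, students calculate grafting as mass gain divided by starting dry mass, times 100, look for the ester band near 1730 cm⁻¹, and time a water drop soaking into pressed pads of grafted and ungrafted pulp. Include a class control without initiator, and use preweighed sintered crucibles, since lost fibre easily spoils the percentage.

If your trial grafts poorly, run cotton wool alongside. If only the cotton works, bleach the tea further. If neither does, improve the purge and use fresh initiator.

If nitrogen is a bottleneck, equimolar ferrous ammonium sulfate and potassium persulfate (try a few millimolar) can graft methyl acrylate onto well-swollen pulp without purging. Trial it on your tea first, using 0.5 g in 100 mL of water with 0.24 M monomer, for two hours at 55 to 65 °C under a condenser in the hood.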